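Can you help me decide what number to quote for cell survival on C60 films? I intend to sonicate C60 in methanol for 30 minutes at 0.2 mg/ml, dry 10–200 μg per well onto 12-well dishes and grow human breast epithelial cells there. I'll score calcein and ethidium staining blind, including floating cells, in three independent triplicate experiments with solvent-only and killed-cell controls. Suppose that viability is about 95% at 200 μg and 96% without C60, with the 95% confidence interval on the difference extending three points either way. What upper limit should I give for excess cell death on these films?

Quote about 4 percentage points as the upper limit for excess cell death at 200 μg per well. Death is 5% on C60 and 4% in the controls, so the estimated excess is 1 point, with a 95% confidence interval from about -2 to +4 points. This assumes the interval treats the three independent experiments as the replicates.

You might wonder whether a dried crystalline coating hides toxicity that dispersed C60 would show. That would matter if you were making a claim about suspensions, but your question concerns survival on these films, and the cells are growing directly on them. Including floating cells also ensures that those which die and detach are counted, while the killed-cell control confirms that the stain detects death.

You could write: "Viability on C60 films at 200 μg per well was 95%, compared with 96% in solvent controls; excess death at the time of scoring was 1 percentage point, with an upper limit of 4 points (two-sided 95% confidence interval)."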